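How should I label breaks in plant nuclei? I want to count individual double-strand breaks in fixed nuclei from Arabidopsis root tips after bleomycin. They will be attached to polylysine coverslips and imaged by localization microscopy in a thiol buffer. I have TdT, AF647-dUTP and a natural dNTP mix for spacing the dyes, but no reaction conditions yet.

Best answer: Think about the spacer, because it uses the same machinery as the thing you want to see. A helper that shares a binding site can become a competitor. With the drug transporter OCT1, a second substrate added to speed a compound's export can slow it instead, possibly by occupying the transporter's inner face.

Your shared site is on TdT. With AF568-dUTP, ordinary TUNEL conditions lose signals, probably because natural nucleotides go on much faster and some tails contain no dye. I would suspect the same undercount with your bulky dye, making the roots seem less damaged than they are, though your combination needs testing.

Start with the dye in excess, at 50 µM against 10 µM total dNTPs, and incubate for about 12 hours at 37 °C, dark and humidified. Then split one damaged preparation and vary dNTP concentration and time separately. If competition matters, extra dNTPs should lower the count. Choose conditions where background-subtracted counts plateau and nuclei without TdT stay nearly blank.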